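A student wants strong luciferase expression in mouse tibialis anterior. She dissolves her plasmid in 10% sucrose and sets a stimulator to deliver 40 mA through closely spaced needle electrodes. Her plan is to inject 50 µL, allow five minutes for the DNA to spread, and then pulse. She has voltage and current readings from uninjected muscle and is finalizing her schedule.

**What does the sucrose contribute?** It lowers conductance, G. At fixed current, V = I/G, so the field rises by roughly G_baseline/G_pulse.

**Will that benefit survive her wait?** No. Even with a large injection, expect about 40% of the conductance drop to disappear within a minute and all of it by five, when conductance may exceed baseline. One minute can cost about half the expression.

**What should she change?** She should arm the stimulator first and pulse immediately after injecting, then confirm that I/V during the pulse was below the uninjected value.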